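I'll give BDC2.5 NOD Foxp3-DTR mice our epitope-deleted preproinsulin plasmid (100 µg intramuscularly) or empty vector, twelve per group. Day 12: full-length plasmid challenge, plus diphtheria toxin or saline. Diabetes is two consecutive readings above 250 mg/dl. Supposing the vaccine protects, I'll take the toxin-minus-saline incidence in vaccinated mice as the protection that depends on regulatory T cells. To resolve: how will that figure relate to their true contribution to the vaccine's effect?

The subtraction assumes that toxin removes only the protection added by vaccination. In BDC2.5 NOD mice, however, most CD4 T cells recognize an islet antigen, and existing regulatory T cells hold the resulting insulitis in check. Depleting them typically causes diabetes within about a week, without any plasmid challenge. This effect is large enough to drive both toxin groups toward 100%, probably before the challenge has primed a response.

As an illustration, suppose saline-treated incidence is 60% with empty vector and 20% with vaccine. The vaccine then prevents 40 percentage points of disease, yet toxin minus saline in vaccinated mice gives about 80. The same figure could appear if the vaccine worked entirely by deleting or inactivating preproinsulin-specific effectors. Subtracting the empty-vector toxin effect would not rescue it, because both toxin groups are at the ceiling.

The figure will therefore most likely overstate the regulatory contribution, can exceed the vaccine's entire benefit, and will be large even if that contribution is zero. Toxin-treated, unchallenged mice would confirm the problem. To test the mechanism, transfer regulatory T cells from vaccinated or empty-vector donors into challenged recipients, or use a model in which depletion alone does not cause diabetes.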